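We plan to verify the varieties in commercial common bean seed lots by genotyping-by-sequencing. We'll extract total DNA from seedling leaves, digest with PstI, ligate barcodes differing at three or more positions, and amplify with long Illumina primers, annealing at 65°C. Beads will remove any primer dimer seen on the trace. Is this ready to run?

Most people would ask about misread barcodes, but yours are too distinct for a single error to swap samples. I'd question naming a product from its position on a trace, because anything else of that size gets the same name. Antibody makers meet this when two heavy chains pair up, run like the intended heavy-light fragment, and are counted as active protein.

In your system, a dominant "dimer" near 90 bp is most likely copied from mitochondrial DNA, apparently by partially annealed primers. You would blame the reagents, and the beads would act only after it had competed with your library.

Make two changes first. Suspend ground leaf in buffer with 0.5% Triton X-100, pellet nuclei at 200 g for 10 minutes, and extract those. Then run about 24 two-step cycles, with 20 seconds each at 95°C and 72°C. Check before cleanup that the peak is small or absent.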